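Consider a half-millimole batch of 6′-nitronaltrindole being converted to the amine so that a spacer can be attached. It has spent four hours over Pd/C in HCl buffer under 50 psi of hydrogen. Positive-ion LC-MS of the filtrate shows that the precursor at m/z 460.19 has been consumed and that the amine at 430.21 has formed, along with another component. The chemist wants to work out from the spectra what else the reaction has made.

The HCl buffer puts chloride in the same vessel as an electron-rich phenol. A list of products based only on hydrogen addition is therefore incomplete, because ring chlorination can occur even under these reducing conditions.

Each possibility predicts a mass. Opening the ether bridge adds two hydrogens, giving 432.23. Stopping at hydroxylamine retains one oxygen, giving 446.21. Chlorination removes a hydrogen and adds chlorine-35, so the shift is 34.969 − 1.008 = 33.961, giving 464.17.

Natural chlorine contains about three atoms of chlorine-35 for each of chlorine-37. It follows that 464.17 must coelute with 466.17 at about three to one. Covalent substitution creates a different compound, so the pair should normally separate from the target. Substitution on the phenol ring would also cut its NMR integral from two protons to one.

These tests are needed because the precedent is a single substrate, with neither site nor mechanism established. If chlorine is found, the remedy follows from its source: repeat the hydrogenation on the free base in an acetic acid system.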